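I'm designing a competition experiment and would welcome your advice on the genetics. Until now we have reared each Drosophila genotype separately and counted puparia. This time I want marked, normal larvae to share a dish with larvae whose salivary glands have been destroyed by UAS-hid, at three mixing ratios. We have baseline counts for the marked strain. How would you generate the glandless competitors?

Most people would reach for AB1, C147, T155 or 34B, but these nominal gland drivers kill all the larvae when paired with hid, probably by acting elsewhere too.

Cross your hid stock to GawB-derived hsp70-Gal4 instead. Without any heat shock, it stays on in the salivary glands and ablates them while allowing pupariation. Run the dishes at 25°C, never reaching 30°C, to avoid widespread induction, and keep their yeast paste fresh and moist.

Baseline survival is unknown, so rear this genotype alone first, counting puparia and confirming ablation with nuclear GFP.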